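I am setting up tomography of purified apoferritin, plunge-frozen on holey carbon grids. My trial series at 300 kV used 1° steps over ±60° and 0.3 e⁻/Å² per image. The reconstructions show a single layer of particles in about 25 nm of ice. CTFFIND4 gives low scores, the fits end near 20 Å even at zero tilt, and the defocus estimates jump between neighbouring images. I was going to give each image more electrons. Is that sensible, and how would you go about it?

Adding dose is the standard response to weak CTF fits, and its flaw is that it cannot recover rings washed out by specimen depth. That matters in cellular lamellae at around 1–9 e⁻/Å², where untilted fits gain confidence with exposure but their resolution follows thickness. Your ice is only 25 nm deep, so the defocus spread through it is negligible at these spacings. With so little material and just 0.3 e⁻/Å², shot noise is the natural suspect. Go ahead and raise the dose.

1. Pick several fresh holes with ice like that in your trial. Hold magnification and defocus constant so that exposure is the only thing changing.
2. Record untilted images at 0.3, 1, 2 and 3 e⁻/Å², using a new area each time and taking a few repeats at each level.
3. Motion-correct and fit them all with identical settings, after checking the pixel size, voltage and defocus search range.
4. Write down the score, fitted resolution and defocus for each. Look for rings that visibly match the model further out, and for defocus estimates that agree between repeats. This tells you how much exposure you need.
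5. Build that exposure into a tilt scheme. Over ±60°, the number of images is 120/increment + 1. Your present 121 images add up to only about 36 e⁻/Å², so you have room to spend more. Moving to 3° steps gives 41 images, and 3 e⁻/Å² each makes 123 e⁻/Å², an ordinary total for tomography.
6. Collect one complete series before filling the queue. Check that it aligns well and that the defocus estimates have stopped jumping. Expect the steepest tilts to fit less well than the central ones.

I cannot say exactly how far the fits will extend, but the short exposure test will show you. There is no reason here to make thinner specimens.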